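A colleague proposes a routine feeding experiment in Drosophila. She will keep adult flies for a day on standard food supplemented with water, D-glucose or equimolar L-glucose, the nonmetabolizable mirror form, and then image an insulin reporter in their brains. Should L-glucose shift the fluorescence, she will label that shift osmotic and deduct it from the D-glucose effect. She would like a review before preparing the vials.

The deduction assumes that L-glucose contributes nothing except osmolarity. That assumption fails in the worm C. elegans, where a day on 40 mM of either glucose lowers a reporter for the insulin-like gene ins-1 in BAG sensory neurons and equimolar sorbitol does not. It is not established that flies behave similarly, but if they do, she would mislabel a sugar response and distort her D-glucose estimate.

She needs a fourth set of vials, run alongside the others, with a separate solute at the same molarity. Sorbitol fills that role in worms. Flies can use sorbitol as food, so she should choose a solute that they do not metabolize.

Each glucose should then be compared with water and with that solute, with a confidence interval for every difference. If all three additives move the reporter alike, she should confirm the osmotic explanation with a chemically unrelated compound. If L-glucose clearly matches water while D-glucose acts, her original control is adequate. If L-glucose differs from both references, she should drop the deduction and measure against the added solute.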